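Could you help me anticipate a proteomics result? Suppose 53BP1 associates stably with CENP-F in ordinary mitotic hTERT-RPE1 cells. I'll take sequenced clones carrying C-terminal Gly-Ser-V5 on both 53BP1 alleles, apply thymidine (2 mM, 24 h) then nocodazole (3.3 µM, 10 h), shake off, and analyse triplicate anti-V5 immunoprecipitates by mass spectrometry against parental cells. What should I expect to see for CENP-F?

Expect CENP-F to be clearly enriched in the anti-V5 precipitates from the tagged clones, with multiple peptides across the triplicates and little or no signal in the parental controls.

Assuming you release from thymidine into nocodazole, the cells will spend much of those ten hours completing S phase and G2. Shake-off will then give a highly mitotic population, mostly arrested for no more than a few hours. CENP-F is abundant at this stage and occupies unattached kinetochores, so a stable partner of 53BP1 should be recovered under ordinary non-denaturing lysis conditions. At roughly 360 kDa, it also supplies plenty of tryptic peptides.

The tag could change this only if it blocked the binding surface or disturbed the folding or localisation of 53BP1. That is unlikely here. V5 is just 14 residues on a flexible linker, placed after the terminal BRCT repeats and well away in sequence from the internal region that targets 53BP1 to kinetochores. Expression remains under endogenous control, and tagging both alleles leaves no untagged protein to compete for partners. A small shift in kinetochore residence time would not erase enrichment over cells with no V5 bait.

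On a volcano plot, 53BP1 should be among the strongest hits, with CENP-F on the same enriched side, probably alongside familiar partners such as USP28 and DYNLL1. CENP-F will probably be less abundant than the bait, since only part of the 53BP1 pool need be bound to it.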